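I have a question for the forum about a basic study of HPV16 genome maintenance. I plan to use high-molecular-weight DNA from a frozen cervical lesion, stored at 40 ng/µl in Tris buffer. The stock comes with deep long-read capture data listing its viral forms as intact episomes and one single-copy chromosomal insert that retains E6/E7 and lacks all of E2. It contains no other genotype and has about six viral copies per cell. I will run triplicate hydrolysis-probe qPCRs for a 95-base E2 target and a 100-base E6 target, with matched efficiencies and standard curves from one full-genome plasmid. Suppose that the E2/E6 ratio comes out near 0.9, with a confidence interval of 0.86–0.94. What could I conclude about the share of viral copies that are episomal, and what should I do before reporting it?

My first reading is that about 90% of viral copies are episomal, since E6 counts every copy and E2 counts only episomes. That depends on what the integrated DNA looks like, so I want to see whether it holds here.

Could integrated copies be carrying E2? Tandem full-length inserts, or a breakpoint outside the amplicon, would pass as episomes. But the deep long-read data from this very stock show one single-copy insert lacking all of E2. They also show that the insert retains E6, that the episomes are intact and that no other genotype is present, so both targets count what I need them to count.

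Could the assay create the shortfall? Fragmentation should barely distinguish 95 from 100 bases, especially in high-molecular-weight DNA from frozen tissue. Efficiencies are matched, and one plasmid supplies both targets equally, so an error in its concentration cancels. Supercoiling can delay early amplification, but it should affect both targets on a given circle similarly. It could still weight episomes slightly differently from the insert, which I would regard as a minor uncertainty.

Does the number make biological sense? With six copies per cell, an insert in every cell would give (6 − 1)/6, or about 0.83. A ratio of 0.9 instead implies 6 × 0.1 = 0.6 inserts per cell. I see no conflict, because a lesion can mix cells carrying the insert with episome-only and uninfected cells, and six is itself approximate.

So I would accept the usual interpretation and report that approximately 90% of HPV16 copies are episomal, with a measured interval of 86–94%, and that the remaining tenth or so are integrated. That is a share of viral copies in this extract, rather than a share of cells. I am confident in the predominance of episomes and reasonably confident in the figure. I would run no further experiment, and would simply give the long-read structure alongside the ratio as its justification.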